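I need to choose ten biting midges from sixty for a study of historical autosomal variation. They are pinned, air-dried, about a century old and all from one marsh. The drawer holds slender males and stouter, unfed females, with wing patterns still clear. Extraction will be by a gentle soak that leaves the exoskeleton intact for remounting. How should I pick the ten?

Losing the vouchers is the usual objection, but the soak lets me return every one.

The choice is really among tiny bodies of different thickness, all dried in room air. Thick tissue probably holds water longer, and DNA deteriorates while it does. Picking whatever looks most substantial might amount to picking whatever decayed longest.

In this drawer, that habit would hand me ten females. If they sequenced badly, I would assume that the slighter males were hopeless and abandon what might be the best material.

Old Drosophila give me reason to hesitate: their weak libraries can come chiefly from the larger females, while a 1 mg male can be enough for a genome. The cause isn't established and labs report differing outcomes. Midges may also be small enough for quantity to become limiting, so I have to find out.

I'll begin with three males and three females, soaked without shaking in lysis buffer with proteinase K at 56°C for two hours. A shallow run will give insert lengths, mapped fractions and duplication, the last of which should warn me if males supply too few molecules. If they do at least as well as the females, my remaining four will be males.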